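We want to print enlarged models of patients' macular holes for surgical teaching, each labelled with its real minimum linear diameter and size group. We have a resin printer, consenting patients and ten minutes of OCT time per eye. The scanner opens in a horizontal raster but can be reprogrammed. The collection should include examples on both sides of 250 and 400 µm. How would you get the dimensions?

You are describing a three-dimensional opening from slices, so the direction of slicing matters. An oval looks narrower than its full length in every direction but one. If its orientation varies between specimens, no preset direction will reliably catch that length.

Macular holes are often oval, and only about a quarter are widest near the horizontal. Accepting a standard raster would understate their diameters by around 50 µm on average. Your borderline examples would suffer most, since a model labelled as a high-end medium hole could well represent a large one. Adding lines would improve centring while leaving the angle wrong, and an average correction is too rough for individual models.

The label should give the narrowest gap in the hole's widest meridian. Spend your ten minutes on about 24 radial sections, centred manually on the hole, with a fixation target for the other eye. Repeat any decentred acquisition, as it can exaggerate ovality. In the 1:1 µm display, choose the widest meridian and measure its waist parallel to the pigment epithelium, avoiding any operculum. Measure the perpendicular section too, to give the model its second dimension. Take the diameter and size group from the widest meridian, without adjustment.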